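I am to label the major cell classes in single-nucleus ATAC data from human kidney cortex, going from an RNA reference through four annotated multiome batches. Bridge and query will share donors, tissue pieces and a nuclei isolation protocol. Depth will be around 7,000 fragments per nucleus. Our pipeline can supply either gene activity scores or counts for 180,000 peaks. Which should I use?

I would ordinarily worry that the bridge samples different cells from the query, but the shared tissue and preparation answer that. What remains is a trade between how many things I measure and how well I measure each. Extra detail may hurt a prediction when nearly all of it goes unrecorded in any given case.

Peaks would keep the distal enhancers, yet well over nine tenths of them would be empty in a typical nucleus. I could end up confusing tubule segments and assuming that their chromatin is simply alike.

Being free to use peaks through a bridge does not make them the better input. Gene activity can give lower transfer error in healthy marrow, probably because pooling suppresses sampling noise. Kidney may differ, especially for states set apart mainly by enhancers, so my preference for genes is provisional.

I will start with gene body counts plus 2 kb upstream, normalized identically on both sides, as the bridge's ATAC modality. After mapping labels to common classes, I will have each batch predict the other three from ATAC alone under both inputs. Gene activity stays unless peaks give a lower average of the per-class error rates.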